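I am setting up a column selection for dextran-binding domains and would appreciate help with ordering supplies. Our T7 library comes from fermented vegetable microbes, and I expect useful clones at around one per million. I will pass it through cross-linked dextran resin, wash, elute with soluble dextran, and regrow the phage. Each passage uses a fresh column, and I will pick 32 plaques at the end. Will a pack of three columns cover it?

Buy eight, plus extras for calibration. Weak carbohydrate binding and regrowth can limit a column too, so provisionally allow 10- to 15-fold enrichment per passage. Three passages would leave your clone at 0.1–0.3%, and 32 plaques would miss it at least nine times in ten. To reach 10%, you need log(0.11/10⁻⁶)/log(enrichment) passages, or about five. This rate is not established for resin, so first mix a known dextran binder into insertless phage at one per million and track it by plaque PCR. Then recalculate, and passage the library until sequenced inserts repeat.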